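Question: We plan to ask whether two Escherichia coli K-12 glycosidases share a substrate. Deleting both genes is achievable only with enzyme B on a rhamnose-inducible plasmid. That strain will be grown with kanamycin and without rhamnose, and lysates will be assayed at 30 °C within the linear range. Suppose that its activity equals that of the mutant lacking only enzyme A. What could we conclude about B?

Model answer: A saturated assay could make two samples look equal, but these readings will lie in the linear range. The real limitation is that the supposedly missing component is still encoded in the cells, as a holdover from making them. When something is turned down instead of removed, a lack of effect is ambiguous, because it may be irrelevant or enough may remain to do its work.

If B is normally scarce, basal expression from several plasmid copies could approach its native level. Both strains would then effectively lack only A, and we would wrongly decide that B ignores the substrate. Antibiotic and plasmid burden further weaken the comparison. Nor could we call the pair essential, as the reason for the construction difficulty is unknown.

A firm conclusion needs a true null, which may well be viable. We should store the strain and try curing it through daily 1:1,000 passages of several cultures in rich medium lacking kanamycin and rhamnose. The earliest sensitive colonies need PCR checks for both deletions and loss of the plasmid, followed by genome sequencing alongside the parent and stored strain. For any extra mutation, we should express the intact gene in the cured cells, where poorer growth would suggest suppression, and disrupt it alone to check enzyme activity. We can then repeat the comparison using plasmid-free strains grown without antibiotic or inducer.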